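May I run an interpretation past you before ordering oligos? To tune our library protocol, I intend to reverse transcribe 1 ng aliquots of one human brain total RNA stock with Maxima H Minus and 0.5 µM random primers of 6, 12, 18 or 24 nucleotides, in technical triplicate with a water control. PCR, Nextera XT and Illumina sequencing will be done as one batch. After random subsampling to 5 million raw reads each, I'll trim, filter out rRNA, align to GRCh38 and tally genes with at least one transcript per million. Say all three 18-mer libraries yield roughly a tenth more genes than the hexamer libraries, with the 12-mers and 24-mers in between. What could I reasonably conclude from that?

A random primer has to stay paired with RNA long enough for reverse transcriptase to extend it. Hexamers find matches everywhere but form short-lived duplexes, especially at the warm temperatures used with Maxima H Minus. Longer primers can hold on better and need not match throughout, provided the 3′ end pairs well. At still greater lengths, pairing among the primers themselves may offset that benefit, so an optimum in the middle is plausible.

I do wonder about subsampling before removing rRNA. Most reads from random-primed total RNA will be ribosomal, leaving perhaps 0.5 to 1 million useful ones as a rough estimate. At that depth, genes near one TPM rest on very few reads, so a primer that copies less rRNA could detect more genes without capturing more mRNA molecules. That affects the explanation, but for tuning a protocol, more genes from the same sequencing effort is a real gain either way. Your rRNA percentages will show whether it contributed.

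With one RNA stock, one processing batch and a clean water control, you could conclude that 18-mers reproducibly detect about 10% more genes than hexamers at 1 ng input, 0.5 µM primer and 5 million raw reads. They would be the best of the four tested, though their lead over the 12-mers and 24-mers counts only if it exceeds the replicate scatter. On that result, I would adopt the 18-mer for this protocol.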